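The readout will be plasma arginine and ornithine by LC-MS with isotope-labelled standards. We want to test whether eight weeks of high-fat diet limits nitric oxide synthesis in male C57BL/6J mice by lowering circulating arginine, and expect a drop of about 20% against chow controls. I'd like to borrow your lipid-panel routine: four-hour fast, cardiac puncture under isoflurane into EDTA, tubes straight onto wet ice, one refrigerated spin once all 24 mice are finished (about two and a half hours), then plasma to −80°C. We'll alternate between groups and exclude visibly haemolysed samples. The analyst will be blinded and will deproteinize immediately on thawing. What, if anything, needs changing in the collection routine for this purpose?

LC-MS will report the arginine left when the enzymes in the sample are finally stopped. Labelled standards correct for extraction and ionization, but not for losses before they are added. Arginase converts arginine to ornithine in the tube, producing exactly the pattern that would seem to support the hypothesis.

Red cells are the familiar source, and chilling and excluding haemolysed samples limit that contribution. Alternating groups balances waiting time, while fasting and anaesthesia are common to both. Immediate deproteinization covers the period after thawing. None of this settles how much arginine survives the wait itself. The first tube sits for two and a half hours and the last for minutes, with no body to replace what is consumed. Ice only slows arginase, EDTA cannot be trusted to remove its tightly bound manganese, and a clear sample can still contain the enzyme. Starting near 100 µM, a loss of just 0.15 µM per minute would separate the first and last tubes by more than the whole expected diet effect. Alternation would spread that error across both groups without removing it.

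The actual rate cannot be calculated from these facts and has had to be measured experimentally. Mouse blood left on ice for a couple of hours can lose most of its arginine while ornithine climbs. The evidence is thin and only some samples are affected, but uneven losses on that scale would swamp a 20% difference. Splitting a few draws between immediate processing and the full hold would show whether it happens here.

I would keep the fast, puncture and alternation, but spin each tube as soon as it is drawn, then quick-freeze the plasma and store it at −80°C. Deproteinizing immediately on thawing should stay, since plasma also contains arginase.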